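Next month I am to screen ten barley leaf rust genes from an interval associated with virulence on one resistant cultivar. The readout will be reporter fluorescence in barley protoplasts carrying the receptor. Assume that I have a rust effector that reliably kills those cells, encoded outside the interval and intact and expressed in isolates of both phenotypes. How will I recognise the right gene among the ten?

The right gene may keep cells alive. Since virulent isolates retain the trigger, they could be suppressing its effect, and receptor-plus-candidate wells would never reveal that. In wheat mildew, one virulent isolate's SvrPm4 allele reduces the death caused by AvrPm4 with Pm4b. Whether this rust does anything similar is for my plate to answer. I will run virulent and avirulent alleles of all ten with and without the killing effector, hold DNA constant with GUS plasmid, and follow up genes whose virulent allele alone lifts fluorescence above the trigger-only wells.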